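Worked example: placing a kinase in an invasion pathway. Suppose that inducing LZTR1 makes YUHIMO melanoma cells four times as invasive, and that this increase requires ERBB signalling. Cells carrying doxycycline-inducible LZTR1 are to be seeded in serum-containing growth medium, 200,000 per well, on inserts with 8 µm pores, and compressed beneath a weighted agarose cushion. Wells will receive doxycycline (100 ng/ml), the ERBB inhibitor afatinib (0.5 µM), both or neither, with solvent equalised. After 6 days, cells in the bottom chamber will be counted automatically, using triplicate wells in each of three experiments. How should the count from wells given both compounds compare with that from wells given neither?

Let's follow a cell from the top of the insert to the counter. It must survive under the cushion, pass through a pore, leave the underside of the membrane and reach the bottom chamber, where it may divide. Our count therefore combines invasion with survival, release and growth.

Could afatinib lower that count just by reducing cell numbers? To erase a fourfold increase, it would have to cost about two doublings over six days, or kill three quarters of the cells. That could happen in an ERBB-addicted line, but melanoma growth is usually driven by MAPK activation downstream of these receptors, and general afatinib toxicity typically needs several micromolar. With 0.5 µM in serum, and crowding limiting division on the insert, we'd expect a modest effect. The afatinib-only wells will reveal any substantial loss.

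Next we have the cells that cross but stay attached underneath. We miss those in every group, so they distort the comparison only if treatment substantially changes the fraction released. Nothing here suggests such a change, particularly between two groups that both lack the ERBB-driven response.

Could we lose the drug instead? Some will bind serum proteins or diffuse into the agarose, but 0.5 µM is far above its low-nanomolar potency, and it binds its targets covalently. Even a severalfold loss should leave ERBB inhibited, assuming ordinary medium renewal.

So if we set the untreated count to 1, doxycycline alone should give about 4, and both compounds together should give about 1, roughly the same as neither. It may fall somewhat below 1 if basal invasion or growth also uses ERBB. In that case, we'd expect the combination to match afatinib alone, showing that inducing LZTR1 adds nothing once ERBB is blocked.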